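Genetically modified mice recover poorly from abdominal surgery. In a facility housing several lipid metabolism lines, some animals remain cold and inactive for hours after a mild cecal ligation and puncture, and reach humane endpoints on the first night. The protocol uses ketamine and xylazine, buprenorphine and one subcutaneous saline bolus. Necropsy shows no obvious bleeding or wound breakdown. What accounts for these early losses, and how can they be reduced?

The likeliest cause is prolonged ketamine and xylazine anesthesia with hypothermia, compounded by sepsis and too little fluid. Xylazine depresses circulation and thermoregulation, buprenorphine deepens the sedation, and cold mice clear the drugs slowly. The fixes, in priority order and agreed with the veterinarian, are as follows.

- Switch to isoflurane, at 3 to 4% for induction and 1.5 to 2% for maintenance. If injectables are unavoidable, reverse xylazine with atipamezole, 1 mg/kg, after closure. Keep buprenorphine at 0.05 to 0.1 mg/kg and add local bupivacaine, since reversal also removes xylazine's analgesia.
- Maintain body temperature near 37°C during surgery, recover mice at 30 to 32°C until walking, and leave half the cage on heat overnight.
- Give 1 mL of warm saline at closure and another 0.5 to 1 mL every 8 to 12 hours, because one bolus rarely covers ongoing capillary leak. Put wet food on the floor.
- Consider adrenal insufficiency if losses cluster by line. SR-BI knockouts cannot mount a normal corticosterone response, and apoA-I or LCAT deficiency can blunt it. So can liver-directed SR-BI overexpression, probably by diverting HDL cholesterol from the adrenals. Low HDL also reduces endotoxin neutralization.

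The quickest way to separate these is to sort existing losses by genotype and surgeon, then compare a few shams under each anesthetic. Slow recovery only with injectables implicates anesthesia. Mice that wake normally and decline hours after CLP point to excessive sepsis or host susceptibility. At necropsy, check that the ligature spares the ileocecal junction, since obstruction is easily missed.

In suspect lines, measure corticosterone before and one hour after ACTH, and check adrenal lipid stores with Oil Red O. Compare with littermates, since corticosterone can rise and still fall short. Glucocorticoid replacement, with or without a mineralocorticoid, may help deficient animals, but it alters the sepsis response and can harm normal mice, so it belongs in separate experimental arms, judged against each genotype's own vehicle arm. If losses persist, shorten the ligation and use a 25G or 27G needle in both mutants and controls.

Operate early in the day and schedule evening and overnight checks. Any mouse not walking within 30 minutes of stopping isoflurane needs prompt assessment, and euthanasia if it meets endpoints.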